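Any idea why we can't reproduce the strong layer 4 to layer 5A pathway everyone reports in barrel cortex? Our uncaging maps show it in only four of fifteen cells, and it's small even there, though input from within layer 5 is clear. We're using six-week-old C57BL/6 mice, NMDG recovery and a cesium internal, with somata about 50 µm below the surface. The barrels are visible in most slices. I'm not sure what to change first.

My first suspicion is that your flash isn't making layer 4 cells spike. Uncaging often becomes less effective with age, many published maps used younger animals, and clear layer 5 input only shows that layer 5 is being driven.

In order of likelihood, I'd consider:

1. Layer 4 is underdriven. Record cell-attached from five or so cells each in layers 4 and 5 using your mapping settings. If layer 4 fires much less, increase power or duration until perisomatic flashes reliably give one or two spikes. Use fresh caged glutamate. If more light doesn't help, parvalbumin (PV) interneurons may be firing first and suppressing their neighbors. Look for early flash-evoked IPSCs in layer 4 cells held near 0 mV. If these are large, test the idea in PV-Cre mice by silencing PV cells with halorhodopsin around each flash, since bath GABA-A blockers cause epileptiform activity.
2. The connections are cut. At 50 µm, cells can lose much of their dendritic tree and descending input while keeping local partners. Patch at 80 to 120 µm, with the apical dendrite parallel to the surface or heading slightly into the slice, and check biocytin fills. Visible barrels don't guarantee an intact column.
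3. You're sampling the wrong cells. Stay in the pale band immediately beneath a clear barrel, avoiding septa and upper layer 5B. Check whether your four responders were deeper or better centered.

Do the cell-attached test first, since it takes an afternoon, and leave the NMDG and cesium alone. If layer 4 fires well, map a few layer 2/3 cells in the same column as a positive control. If input there is also weak, adjust your cutting angle and try three-week-old mice to reproduce the published conditions.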